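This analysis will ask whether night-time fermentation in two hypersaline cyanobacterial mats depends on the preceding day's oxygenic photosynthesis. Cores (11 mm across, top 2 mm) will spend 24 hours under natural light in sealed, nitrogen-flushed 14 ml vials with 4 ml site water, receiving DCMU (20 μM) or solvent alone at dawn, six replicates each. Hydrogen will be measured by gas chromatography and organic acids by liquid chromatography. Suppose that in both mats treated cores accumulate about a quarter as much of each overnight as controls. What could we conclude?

My first question is whether enough DCMU reaches the cells in time. Four millilitres at 20 μM supplies 80 nmol to about 0.2 ml of mat. At roughly 50 μg of chlorophyll per core, I would expect well under 1 nmol of photosystem II, so the inhibitor is in large excess. Even if sorption took nine tenths, the remaining 2 μM would inhibit strongly. Diffusion through the brightly lit upper half millimetre should take roughly 15 minutes, and through the whole core a few hours at most, against about twelve hours of daylight. Any escape should therefore be small and mostly in dim morning light. It would also narrow the difference from controls, so it cannot explain a fourfold drop.

Next I wonder what sealing does to the controls. The water holds perhaps 10 μmol of inorganic carbon, and a core might fix roughly 0.5 to 1 μmol per hour, so carbon could run short by afternoon. The corresponding oxygen would make up about 2% of the 10 ml headspace and could linger after dusk. However, a dense mat at that oxygen level should turn anoxic just below its surface within minutes of darkness. Both effects would tend to lower fermentation in controls, again understating the contrast.

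DCMU is also still present overnight, so could it inhibit fermentation directly? It would have to cut both hydrogen and acid production by three quarters, which is implausible for a fairly selective photosystem II inhibitor at this dose.

I would conclude that, in both mats under these conditions, most night-time accumulation of fermentation products depends on the preceding day's oxygenic photosynthesis, most likely through freshly stored carbohydrate such as glycogen. The remaining quarter could come from older reserves, anoxygenic photosynthesis or slight residual activity. These are net accumulations, so three quarters is an approximate share, and the result does not itself identify which organisms ferment.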